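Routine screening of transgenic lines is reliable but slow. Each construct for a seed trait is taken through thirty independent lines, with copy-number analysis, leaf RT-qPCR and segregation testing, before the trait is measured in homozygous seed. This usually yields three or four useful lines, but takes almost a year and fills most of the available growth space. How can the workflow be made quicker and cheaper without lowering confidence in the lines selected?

Measure the trait earlier and characterise only the promising lines. Add a fluorescent seed marker, such as FAST-Red in Arabidopsis, and count about 100 seeds from each primary transformant, keeping lines that segregate 3:1. Compare the trait in fluorescent and nonfluorescent siblings, then advance only the best six to eight. If the trait is maternally determined, compare whole plants against null controls instead.

Drop leaf RT-qPCR, which says little about seed expression. Reserve copy-number analysis and expression in developing seed for the shortlist, and identify homozygotes by their uniformly fluorescent seed.

Confidence still comes from replicated measurements in at least three independent homozygous lines against their null segregants. Before switching, test stored early-generation seed from a finished construct to check that the shortcut recovers the same winners.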